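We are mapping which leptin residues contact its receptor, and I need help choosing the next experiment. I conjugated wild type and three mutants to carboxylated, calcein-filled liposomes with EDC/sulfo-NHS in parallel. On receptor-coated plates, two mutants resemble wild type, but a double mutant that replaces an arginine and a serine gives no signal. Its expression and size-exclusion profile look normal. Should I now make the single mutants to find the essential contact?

First, repeat the comparison with all four proteins anchored through the same single site. Your double mutant may still bind. Although you left its lysines alone, the substitutions could have lowered its coupling yield or turned its binding surface toward the membrane. Single mutants coupled the same way could inherit that problem.

Add an Avi-tag at whichever terminus is clear of the receptor interface. Incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate at 30 °C for two hours. Remove leftover biotin thoroughly and check for a near-complete gel shift with neutravidin. Split one batch of neutravidin liposomes among the proteins, trying about 1–4 nM protein at 1 µM lipid initially. Choose a matched loading no higher than the optimum, and give each protein its own receptor-free, blocked wells.

If binding returns, attachment was the likely culprit. If it stays absent, the single mutants are worth making. This artifact is documented in just one protein family, but BLI on your existing unconjugated stocks would check your case quickly.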